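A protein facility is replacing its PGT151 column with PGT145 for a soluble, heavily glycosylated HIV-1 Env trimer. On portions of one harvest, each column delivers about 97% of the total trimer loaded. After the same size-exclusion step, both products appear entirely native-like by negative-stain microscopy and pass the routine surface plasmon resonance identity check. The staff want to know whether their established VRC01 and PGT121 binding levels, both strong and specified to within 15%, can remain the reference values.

The telling detail is that both columns recover nearly all the trimer. Its importance follows from how a binding signal arises.

A harvest contains many glycoforms, and the response at fixed capture reflects their average binding. Let f be the fraction recovered, E its mean number of Fabs bound per trimer, and L the corresponding mean for the lost molecules. The harvest mean H is then given by H = fE + (1 − f)L. Rearranging gives E − H = (1 − f)(E − L).

When a column leaves much of the trimer behind, this shift can be large. The retained molecules may differ in glycans across their surface, so even an apex column can change CD4-site or V3-glycan binding in native-looking material. That circumstance calls for a full epitope comparison against a less selective column.

Here, 1 − f is 0.03. Since a trimer binds between zero and three of either Fab, each product lies within 0.09 Fab per trimer of the harvest, and the products differ by at most about 0.1. For strongly binding antibodies, that is comfortably within tolerance. The facility should switch columns, keep its reference values and continue routine checks.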